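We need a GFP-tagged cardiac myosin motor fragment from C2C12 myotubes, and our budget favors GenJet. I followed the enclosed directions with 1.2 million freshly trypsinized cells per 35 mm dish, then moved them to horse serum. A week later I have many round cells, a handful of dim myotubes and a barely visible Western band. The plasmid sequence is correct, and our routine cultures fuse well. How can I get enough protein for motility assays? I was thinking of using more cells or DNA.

Transfect the myoblasts as an attached, nearly confluent monolayer, and begin differentiation that same day. The suspension step in the directions impairs myotube formation, possibly because detachment and concentrated polymer stress cells that need close contact. Extra cells will not overcome this.

1. Plate 300,000 cells per 35 mm dish and allow about 36 hours to reach 95% confluence. Do not trypsinize them again.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM, and wait 15 minutes at room temperature.
3. Aspirate the dish, add a fresh 200 µL serum-free DMEM, and apply the complexes drop by drop. Keeping these portions separate lets the complexes form at high concentration while providing just enough liquid to cover the cells.
4. Give them 20 minutes at 37°C. Expect no clear benefit from doubling the exposure or the DNA and reagent.
5. Add 2 mL warm growth medium and return the dish to the incubator for 3.5 hours.
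6. Wash with PBS. Add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew this medium daily and collect on day 7. Expression plateaus around then, and older monolayers may peel off.

Look for long myotubes in brightfield. Score five random fields at identical settings by multiplying fluorescent area by total intensity, and verify by blotting.

For production, seed 600,000 cells per 60 mm dish and scale DNA and volumes by 2.5. Budget for roughly a quarter of a microgram of purified myosin per dish, with wide variation. Around half may be inactive, so allow for two rounds of pelleting with actin and ATP before motility assays.

The evidence is limited to one motor fragment, and the 3.5-hour wait may not be optimal. Check your own harvest day with a time course.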